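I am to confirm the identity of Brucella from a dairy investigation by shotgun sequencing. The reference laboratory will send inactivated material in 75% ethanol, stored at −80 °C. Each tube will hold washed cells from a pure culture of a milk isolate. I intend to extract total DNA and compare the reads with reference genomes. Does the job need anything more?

I would worry if these were milk samples with a few Brucella among masses of bovine cells. Host reads could then drown the target, and I'd remove host DNA first, which remains workable after ethanol storage. But these tubes contain pure cultures. There is no cow DNA to compete for reads, so a total extract will give me plenty of target sequence. Selective lysis and digestion would only add handling and a chance to lose material. I'll extract total DNA, include my usual blank, and identify the isolates as planned.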